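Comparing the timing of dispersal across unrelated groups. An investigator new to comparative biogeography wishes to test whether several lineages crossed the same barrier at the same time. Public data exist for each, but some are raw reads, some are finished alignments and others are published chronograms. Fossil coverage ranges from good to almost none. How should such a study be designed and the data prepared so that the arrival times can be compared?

The best design is to redate every group under one protocol and compare age distributions, because published dates partly reflect their authors' methods.

1. Define the event. A crossing is bracketed by the colonising clade's stem and crown ages, so choose groups well sampled on both sides, and decide beforehand what window counts as simultaneous.
2. Bring everything to alignments. Assemble reads, retrieve the sequences behind chronograms, and apply common taxonomy and quality filters. Realign everything, including finished alignments, with one pipeline (codon-aware for coding genes), since processing can shift branch lengths and ages without changing relationships. Loci can differ among groups.
3. Date each group in MCMCTree or BEAST 2 with consistent clock models and fossil criteria. For fossil-poor groups, add relatives with fossils, or use secondary calibrations with their full uncertainty. Never calibrate on the barrier itself, which makes the test circular.
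4. Estimate crossing times with stochastic mapping in BioGeoBEARS across about 100 posterior trees per group.
5. Calculate how often crossings fall within the chosen window, and compare this with simulations of constant dispersal on the same trees. Overlapping intervals alone do not demonstrate synchrony.
6. Repeat using only well calibrated groups, keeping chronograms that cannot be redated as supporting evidence. Also repeat with a second aligner and looser and stricter sample completeness filters, and report the spread, which intervals from one alignment omit. Groups with one distant calibration may move most.

For recent splits between populations, ecoevolity tests shared divergence times directly. Either way, pilot one fossil-rich and one fossil-poor group first to learn whether the achievable precision can answer the question.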